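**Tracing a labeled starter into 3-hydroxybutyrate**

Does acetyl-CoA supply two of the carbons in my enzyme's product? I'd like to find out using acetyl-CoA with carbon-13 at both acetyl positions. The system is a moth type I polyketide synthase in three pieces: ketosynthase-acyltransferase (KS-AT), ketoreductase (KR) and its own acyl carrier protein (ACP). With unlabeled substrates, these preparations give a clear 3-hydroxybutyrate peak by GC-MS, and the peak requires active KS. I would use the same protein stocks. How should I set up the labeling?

**Best answer**

Use your three proteins as they are, and change only the acetyl-CoA.

The choice of carrier becomes a problem when an excised ACP accepts its building block but yields no detectable product. That happens with separated domains of the duck synthase ApPKS, where *Escherichia coli* ACP gives product and the native one does not. Your moth ACP already supports KS-dependent product formation, so loading, condensation and reduction all work on it.

1. Prepare 50 µL reactions in 50 mM phosphate (pH 7.5), 1 mM DTT and 10% glycerol. A workable mixture contains 5 µM KS-AT, 5 µM KR and 100 µM holo-ACP, the form bearing the phosphopantetheine arm. If your established amounts differ, keep them.
2. Add 4 mM NADPH, 50 µM malonyl-CoA and 50 µM acetyl-CoA. Use labeled acetyl-CoA in one set of tubes and unlabeled in a matching set.
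3. Include the ordinary controls, one lacking KS-AT and one containing the KS inhibitor cerulenin.
4. Incubate for three hours at room temperature.
5. Free the product from the carrier with 0.35 M KOH at 65 °C for 20 minutes.
6. Acidify, extract with ethyl acetate and dry the extract. Treat it with methoxyamine, then silylate.
7. Locate derivatized 3-hydroxybutyrate by GC-MS against a standard, and compare the two sets of spectra using an ion that retains all four product carbons.

Incorporation of the labeled acetyl group moves that ion up by two mass units. Use the unlabeled reactions to correct for natural isotopes, because the silicon in the derivative contributes appreciably at that position. A KS-dependent excess of the heavier ion shows that acetyl-CoA supplies those carbons.

Order the labeled substrate and run the experiment with the moth ACP.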